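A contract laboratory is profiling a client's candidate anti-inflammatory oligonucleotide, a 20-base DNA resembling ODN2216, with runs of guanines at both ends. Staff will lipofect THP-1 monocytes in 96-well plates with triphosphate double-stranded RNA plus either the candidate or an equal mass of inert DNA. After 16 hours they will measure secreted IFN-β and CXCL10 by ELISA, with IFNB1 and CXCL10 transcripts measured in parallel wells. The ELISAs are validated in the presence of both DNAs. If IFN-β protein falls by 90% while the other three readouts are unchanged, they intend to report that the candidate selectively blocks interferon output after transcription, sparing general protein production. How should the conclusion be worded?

The proposed sentence makes two claims, one placing the effect after transcription and the other asserting that general protein production is spared. They rest on different evidence.

A guanine-rich oligonucleotide could compete with the RNA for lipid or interfere with its sensing by RIG-I, but either should lower the induced transcripts. It could also bind IFN-β and mask it from the antibodies, which the ELISA validation excludes. A single 16-hour RNA measurement could miss an earlier difference, although unchanged levels of both transcripts make an effect downstream of the message the reasonable reading.

The stronger rival is a broad fall in translation. Terminal guanine runs can assemble into quadruplexes and aggregates, and delivering these to the cytosol could provoke stress or early apoptosis that an equal mass of inert DNA would not. Messenger RNA can remain abundant under those conditions while protein synthesis collapses. The only evidence against this would be unchanged CXCL10 protein.

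That evidence is insufficient. Messages differ widely in their sensitivity to translational stress, so CXCL10 could be among the few that escape. Its ELISA also measures accumulation over 16 hours, and protein released before a shutdown would still be counted. Selective loss of IFN-β and widespread inhibition that spares CXCL10 could thus yield the same four readouts. A viability assay would not separate them, since living cells can stop translating. Total protein synthesis must be measured directly.

Report: "The candidate reduced secreted IFN-β by 90% without changing secreted CXCL10 or either transcript at 16 hours, consistent with a post-transcriptional effect." Omit "selectively" and "sparing general protein production" unless puromycin incorporation, measured early and late under the same co-transfection conditions, matches the inert-DNA control. Broad translational shutdown is unproven, but it is a substantial risk that these readouts cannot exclude.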